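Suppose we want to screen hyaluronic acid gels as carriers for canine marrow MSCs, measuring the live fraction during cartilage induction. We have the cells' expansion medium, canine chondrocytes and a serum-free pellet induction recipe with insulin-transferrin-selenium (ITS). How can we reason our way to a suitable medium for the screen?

A live fraction reflects cells, medium and format together. Thus human marrow MSCs grown in SPE-IV expansion medium differentiate as pellets in serum-free ITS medium yet die in agarose, where chondrocytes seemingly survive. Retaining 5% SPE-IV from embedding gives good day 10 viability and allows differentiation.

It follows that pellets and chondrocytes cannot vouch for embedded MSCs. Since our species and gel differ, both failure and rescue need checking. Cast gels from one MSC batch, culture them with and without 5% of their own expansion medium, and adjust from day 10 live/dead staining of intact gels.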